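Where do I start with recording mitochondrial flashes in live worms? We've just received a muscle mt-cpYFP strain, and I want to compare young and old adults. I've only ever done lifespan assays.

Start by getting reliable recordings from young adults, because keeping worms still and healthy is the hardest part. You'll need a confocal, ideally a spinning disk, with 488 nm excitation and a 40x or 60x immersion objective.

- Synchronise as for a lifespan assay at 20°C, staggering cultures so that day 1 or 2 and day 9 or 10 adults share each session. Transfer daily, or use FUdR identically in both groups.
- Mount about five worms on a 5 to 10% agarose pad with a microlitre of 0.1 µm polystyrene beads, then lower the coverslip gently. Old worms rupture easily. If they still move, try 1 to 5 mM levamisole in both groups, remembering that it contracts muscle. Never use azide, which blocks respiration.
- Finish each slide within about 15 minutes of leaving food, since starvation and hypoxia can change activity.
- Choose the same muscle region every time and record one plane at 1 to 2 frames per second for three minutes, using minimal light. A 405 nm channel helps, because it should not brighten with a real flash.
- In Fiji, correct drift and plot intensity over candidate mitochondria. Look for abrupt local rises that recover over seconds. Try a cutoff of 20% above baseline, check it against your noise, then fix it and score blind. Discard stretches with twitches or focus shifts.

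Aim for 15 worms per age in each of three independent cohorts. Calculate flashes per mitochondrial area per usable minute for each worm, keeping the zeros, and account for cohort in the comparison. Record morphology and resting brightness too, since ageing fragments the network, and keep autofluorescent gut out of your regions.

If you see nothing, try fresh mounts, longer recordings and the supplying lab's conditions before raising laser power. When writing up, call the events mitoflashes: cpYFP is strongly pH sensitive, so they aren't evidence of superoxide production.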